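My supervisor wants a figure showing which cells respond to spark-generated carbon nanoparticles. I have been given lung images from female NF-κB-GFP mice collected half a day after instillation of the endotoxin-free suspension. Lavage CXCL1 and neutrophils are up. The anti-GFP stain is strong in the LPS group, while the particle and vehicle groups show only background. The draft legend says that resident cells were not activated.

I cannot keep that legend. Mild sterile inflammation can leave every cell unstained, probably through limited sensitivity, and LPS only validates detection of strong signals. I need fresh type II cells and neutrophil-free macrophages, including macrophages from 3 and 6 hours, with at least four preparations per group. I will run qPCR for Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz, normalize to Actb and Hprt, and calculate 2^(−ΔΔCt) against each population's time-matched vehicle control. Wherever several targets rise reproducibly, I will report a response, even with no GFP.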